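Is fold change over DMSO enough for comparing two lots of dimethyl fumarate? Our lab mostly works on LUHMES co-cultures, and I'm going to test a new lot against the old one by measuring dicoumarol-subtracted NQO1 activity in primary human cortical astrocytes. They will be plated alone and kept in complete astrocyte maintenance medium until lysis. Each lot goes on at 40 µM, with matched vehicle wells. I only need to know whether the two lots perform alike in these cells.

Yes, that will do. Fold change can mislead when these astrocytes are moved into neuronal medium made with Advanced DMEM/F12. That medium lifts their resting NQO1 activity, and dividing by vehicle conceals the lift. Your cells are alone and stay in maintenance medium, where dimethyl fumarate induces NQO1, so the issue doesn't arise.

Put both lots on the same plates with equal final DMSO. Express activity per microgram of protein, divide by the mean of the vehicle wells, and compare the lots across your usual independent repeats.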